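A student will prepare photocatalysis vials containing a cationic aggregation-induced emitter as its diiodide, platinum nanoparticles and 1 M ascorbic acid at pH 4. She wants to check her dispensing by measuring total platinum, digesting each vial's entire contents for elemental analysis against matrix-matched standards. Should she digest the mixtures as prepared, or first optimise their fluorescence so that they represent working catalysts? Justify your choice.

Model answer: A reagent in vast excess can change the physical state of a minor component, which matters whenever the measurement depends on that state. Molar ascorbate can dissolve a cationic emitter, probably by replacing its counterion, and so abolish photocatalysis. An activity measurement would therefore call for aggregates formed rapidly with added iodide.

The dye may well dissolve in these vials too. However, the student is counting platinum atoms, and the whole sample is digested. Whether the dye was dissolved or aggregated cannot change how much platinum the vial holds, and the standards already allow for the medium. Optimising fluorescence would add work without affecting the answer. She should digest the mixtures as prepared and compare the totals with the intended dose.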